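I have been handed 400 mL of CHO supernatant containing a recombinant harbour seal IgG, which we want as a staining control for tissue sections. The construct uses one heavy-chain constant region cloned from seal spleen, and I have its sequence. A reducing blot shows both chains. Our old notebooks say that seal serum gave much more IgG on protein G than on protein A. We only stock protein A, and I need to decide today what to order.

Before ordering, I should ask what those notebooks measured. Serum can contain several subclasses with different resin preferences, and my construct has just one. Black flying fox IgG1 is a useful warning, since it purifies on either resin although flying fox serum prefers G.

So I will identify my subclass, align its Fc with human IgG1, and inspect the protein A and protein G contact residues at the CH2–CH3 junction. If the A footprint is largely conserved, a few substitutions will not stop me trying it. That is only a prediction for seal, so I will start with a small aliquot.

I can borrow the bat conditions, washing in 25 mM Tris, 25 mM NaCl, pH 7.4, and eluting in 100 mM sodium acetate, 150 mM NaCl, pH 3.0. I will neutralise promptly and exchange into PBS.

Then I will compare heavy chain in the load, flow-through and eluate, because free light chain could make good capture look poor. I will order G if substantial intact antibody passes through a column loaded below capacity.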